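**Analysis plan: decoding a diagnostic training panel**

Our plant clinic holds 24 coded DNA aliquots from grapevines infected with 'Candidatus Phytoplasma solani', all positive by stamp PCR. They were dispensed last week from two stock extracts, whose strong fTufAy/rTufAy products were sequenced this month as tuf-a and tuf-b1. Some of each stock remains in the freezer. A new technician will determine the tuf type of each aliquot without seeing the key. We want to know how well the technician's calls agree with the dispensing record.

**Choice of assay.** We will use the ordinary nested PCR and a single HpaII digest.

That combination can fall short with uncharacterised field material, particularly beet taproots. Many infections may fail to amplify and need fusAF1/tufBR1 followed by fusAF2/tufBR1, while tuf-d goes unrecognised without TaiI or sequencing. Here, however, every tube comes from one of two stocks already sequenced from strong standard products. The usual primers work on this DNA, and the only types present are ones that HpaII separates.

**Procedure.**

1. The technician will set up 25 µL reactions containing 20 ng DNA and 0.4 µM each of Tuf1f and Tuf1r, using the cycling programme that amplified the stocks. Both stocks and a water blank will accompany the coded tubes.
2. Each product will be diluted 1:30, and 1 µL will be carried into a second reaction with fTufAy/rTufAy.
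3. Products will be inspected on 1% agarose for a band near 940 bp. A band in the blank will invalidate the run. An isolated empty lane will be repeated with the same primers, since a handling error is the likely explanation for DNA known to amplify.
4. Products will be digested with HpaII at 37°C and separated on 8% polyacrylamide.
5. Each aliquot will be scored as tuf-a or tuf-b against the stock patterns on the same gel. Incomplete digests will be repeated, and a persistent mixture of both patterns will be investigated as possible cross-contamination.
6. The calls will be recorded before the key is opened. Any tube that disagrees with the key will be retested by a second person.

**Reporting.** We will give the number of correct calls out of 24 and list all repeats. The existing stock sequence already establishes the tuf-b subtype, so further sequencing is unnecessary.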